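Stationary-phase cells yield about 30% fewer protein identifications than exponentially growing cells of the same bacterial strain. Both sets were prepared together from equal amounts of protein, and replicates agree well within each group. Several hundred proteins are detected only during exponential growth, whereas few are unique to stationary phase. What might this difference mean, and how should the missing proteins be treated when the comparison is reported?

The difference is most likely biological. Stationary-phase cells reduce many proteins needed for growth, while a few stress and storage proteins take up more of the total and push scarce ones below the detection limit. Tougher cell envelopes can also reduce extraction reproducibly, so check that peptide loads and total signal were comparable. If lysis looks incomplete under the microscope, test harsher bead beating.

Report the missing proteins as "not detected in stationary phase", since absence has not been shown.

1. Check their exponential-phase intensities. Faint proteins can vanish after a small change, whereas losing an abundant one suggests strong depletion.
2. Calculate fold changes for proteins measured in both groups, for example in at least three of four replicates each.
3. List proteins consistently found in one phase and never in the other separately, with detection counts and intensities but no ratio.
4. Avoid filling gaps with zeros or averages. If you need imputation, use a low-value method, flag those values and check that the conclusions hold without them.
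5. Normalise on shared proteins, because medians of unequal lists are biased, and use all detected proteins as the enrichment background.

State that changes are relative to total protein, which differs from copies per cell. If a conclusion rests on one missing protein, confirm it by targeted MS or western blot.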